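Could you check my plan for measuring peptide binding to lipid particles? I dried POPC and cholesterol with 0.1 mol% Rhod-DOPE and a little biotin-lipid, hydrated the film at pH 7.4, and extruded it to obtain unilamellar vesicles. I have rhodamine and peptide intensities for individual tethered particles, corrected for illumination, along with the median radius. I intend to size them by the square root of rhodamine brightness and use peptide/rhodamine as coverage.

Your plan is sound. Rhod-DOPE follows volume when it is premixed into ionizable-lipid nanoparticles, where cationic lipid probably draws the anionic dye into the core during acidic assembly. Your vesicles have a single bilayer around water and contain no ionizable lipid, so the dye stays in the membrane and reports area.

Subtract background, discard obvious aggregates, and calculate r = r_median × √(I/I_median). Then divide peptide intensity by rhodamine intensity for each vesicle and plot that against radius. A horizontal trend means that coverage is independent of size.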